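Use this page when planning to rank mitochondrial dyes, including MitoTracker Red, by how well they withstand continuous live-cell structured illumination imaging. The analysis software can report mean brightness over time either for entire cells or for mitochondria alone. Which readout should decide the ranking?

Use mitochondria alone.

1. Measure their mean intensity in every frame. In U-2 OS cells imaged this way, 0.5 μM MitoTracker Red appears in the endoplasmic reticulum, inflating whole-cell readings and potentially producing a false winner.
2. Try per-frame automatic thresholds and review the masks, because dropping dim mitochondria or admitting bright reticulum distorts the mean.
3. Graph both readouts together, which shows whether your own cells and settings are affected.
4. When they disagree, order the dyes by the mitochondrial readout, since it tracks the signal you can use.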